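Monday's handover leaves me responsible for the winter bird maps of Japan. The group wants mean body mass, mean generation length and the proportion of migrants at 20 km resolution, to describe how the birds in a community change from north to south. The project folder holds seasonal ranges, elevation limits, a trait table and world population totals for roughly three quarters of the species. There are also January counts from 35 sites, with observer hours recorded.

My biggest decision is how much each species should count. World population over range area is available, but it hardly tells me how many birds winter in a particular valley. One misleading density could swamp everything else there. Meanwhile, local abundance in winter birds can be nearly independent of size and generation length, in which case ignoring it costs little. My default will be 1/S for each of a cell's S species.

I need the winter ranges, including those of residents, masked to suitable elevations and laid over an equal-area grid. Birds without population totals stay in. I will log mass and generation length, then take Σt/S for each trait t. Movement proportions will be species in the category over S, with full migrants, altitudinal migrants and nomads treated separately.

The January data can tell me whether my assumption holds. Site by site, I will correlate log abundance with the continuous traits and use analysis of variance for movement class. If migrants prove much more numerous per species, for example, my default will understate their share.

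For validation, I will set aside well-separated sites, convert counts to birds per observer hour, n, and compute Σnt/Σn. Mapped values go on the vertical axis and observed values on the horizontal, and I want both the regression slope and R². I will put population weights through the same test, repeating it with matching species lists. They must earn their place one metric at a time. Nomads might be such an exception.

I should tell the group that the mapped trend may be only about half as steep as the real one, or less, with the highest values too low. A convincing richness map would be no reassurance about traits. The approach has limited support outside North America, and detectability affects our counts too. Where we have sound local abundances, I will use those.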